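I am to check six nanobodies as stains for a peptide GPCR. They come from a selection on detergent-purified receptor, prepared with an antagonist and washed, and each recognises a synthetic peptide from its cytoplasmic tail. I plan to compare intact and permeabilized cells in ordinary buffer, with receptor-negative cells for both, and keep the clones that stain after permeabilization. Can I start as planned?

Permeabilized cells invite worries about background, but the matched negative cells will reveal it. More interesting is that a molecule present in preparation is missing from my assay. If a binding site depends on a helper, omitting it produces false negatives. Nanobodies from this sort of selection can bind the receptor's outer face only with a ligand present, and so get mislabelled as intracellular.

For that to happen, the epitope must really be outside. Mine bind an isolated tail peptide, which locates their epitopes inside and shows that they need no drug. No ligand could expose that tail on intact cells.

I'll go ahead in ordinary buffer, expecting intact cells to be blank. I'll stain both preparations at the same nanobody concentration, and keep whichever clones clearly distinguish permeabilized receptor-expressing cells from their controls.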